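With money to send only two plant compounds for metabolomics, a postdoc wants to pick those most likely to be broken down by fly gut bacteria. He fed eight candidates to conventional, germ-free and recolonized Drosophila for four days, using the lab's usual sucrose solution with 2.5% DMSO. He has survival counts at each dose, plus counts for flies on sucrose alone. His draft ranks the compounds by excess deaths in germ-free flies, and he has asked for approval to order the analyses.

The order should wait, because this ranking may reflect the solvent. Germ-free adults can die from 2.5% DMSO even when conventional flies do not, so a compound that bacteria never touch could appear to be detoxified. Comparing vehicle with plain sucrose would reveal the trouble, but would not recover the curves needed to rank candidates.

He should repeat the screen at 0.25% DMSO or less, rerunning the conventional flies too. At 0.25%, each stock must be 400 times its final dose and added at 250 µL per 100 mL. If a stock will not dissolve, he should lower the top dose. Evidence for this level comes from one strain, so a four-day vehicle pilot in germ-free males and females comes first.

Every microbial condition then needs both vehicle and solvent-free vials, because recolonization may not restore tolerance. If those controls diverge, he should reduce the DMSO again. Once they agree, he can measure each compound against its own condition's vehicle and shortlist the two whose toxicity falls most when bacteria are present.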